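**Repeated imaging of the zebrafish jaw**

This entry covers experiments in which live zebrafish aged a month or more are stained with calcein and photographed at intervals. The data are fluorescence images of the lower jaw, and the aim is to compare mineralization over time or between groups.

1. Locate the breeding tubercles at every session, in both sexes. Their dead keratinized caps absorb calcein, so whole-jaw outlines include skin signal.
2. Remove the epidermis from confocal stacks before projecting, because bone lies deeper.
3. In widefield images, omit every site that ever bears tubercles, including its surrounding glow. Shed sites darken within a day and restain after 7–14 days, mimicking mineral changes that baseline subtraction cannot correct.
4. Measure only the remaining bone, and verify it histologically, since these exclusions are inferred from anatomy.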